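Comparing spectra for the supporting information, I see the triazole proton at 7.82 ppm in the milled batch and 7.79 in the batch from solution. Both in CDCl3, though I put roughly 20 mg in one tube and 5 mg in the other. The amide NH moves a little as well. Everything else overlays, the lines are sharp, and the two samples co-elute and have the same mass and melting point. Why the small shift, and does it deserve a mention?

This is almost certainly a concentration effect, and nothing suggests the batches differ. Amides and triazoles associate through hydrogen bonding in CDCl3, and both the NH and the polarised triazole CH take part. A fourfold concentration difference easily accounts for 0.03 ppm, usually with the stronger sample further downfield. Traces of water or acid in the solvent can contribute too.

The other regioisomer would change more of the spectrum, and significant paramagnetic copper would tend to broaden the triazole signal.

For the supporting information, I'd do the following:

- Reference both spectra to residual CHCl3 at 7.26 ppm.
- Report one set of characterisation data and show both spectra with their approximate concentrations.
- If you want a matching overlay, dilute a quarter of the stronger sample to the same volume with the same CDCl3 and rerun it. Both signals should move to about their positions in the weaker sample.

It deserves one sentence at most, such as: "Small differences in the triazole CH and amide NH shifts between batches are attributed to sample concentration." For the rest of the series, using about 10 mg in 0.6 mL throughout will keep the spectra comparable.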